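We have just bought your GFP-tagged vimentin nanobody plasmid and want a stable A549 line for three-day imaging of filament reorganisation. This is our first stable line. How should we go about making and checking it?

I would make a polyclonal line and sort for dim cells, since excess nanobody raises background and can disturb filaments.

1. Check the plasmid's resistance marker and run a kill curve on mycoplasma-free A549 cells. Try 200 to 1,200 µg/ml G418 or 0.25 to 3 µg/ml puromycin, choosing the lowest dose that kills everything in about ten or three days, respectively.
2. Transfect a six-well plate at 70 to 80% confluence with 2.5 µg DNA per well and a lipid reagent. Confirm filament labelling the next day.
3. Split into antibiotic at 48 hours and select for two to three weeks alongside untransfected cells, feeding every two or three days.
4. Sort for low to moderate GFP, expand and freeze early. Maintain in half the selection dose.
5. Compare GFP with vimentin antibody staining, and check that growth, shape and filament organisation match parental cells. TGF-β1 at 5 ng/ml for 48 to 72 hours is a good positive control for reorganisation.
6. Rehearse the full three days with temperature, CO2 and humidity control. Seed sparsely, image every 20 to 30 minutes at low power, and compare with unilluminated cells.

Allow six to eight weeks. Without a sorter, isolate clones by limiting dilution and validate three. If few colonies survive or expression fades, switch to lentivirus with an EF1α promoter.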